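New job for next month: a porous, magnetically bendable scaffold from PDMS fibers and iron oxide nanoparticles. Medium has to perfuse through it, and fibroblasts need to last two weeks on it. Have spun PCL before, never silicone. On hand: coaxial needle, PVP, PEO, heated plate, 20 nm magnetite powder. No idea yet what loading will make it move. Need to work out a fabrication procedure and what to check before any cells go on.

I'd spin magnetite in 10:1 Sylgard 184 inside a sheath of 10% PVP (1.3 MDa) in ethanol. First cast thin strips at 10, 20 and 30 wt%, and take the lowest that cures and bends at your working magnet distance. If loaded cores clog, bond plain fibers to a magnetic strip. Avoid moving the magnetite into the sheath, where most would wash away and it might leave the fibers fused, blocking perfusion.

Start around 0.2 mL/h core, 1 mL/h sheath, 15 kV and 15 cm, below 40% humidity. Collect at 100 °C and cure overnight. Test-wash a corner beside a magnetite-free one, since undercured fibers merge, then wash in ethanol and water.

Before seeding, check pores by SEM, PVP removal by FTIR, perfusion, wet bending, two-week iron leaching and extract cytotoxicity.

Autoclave, plasma treat, and immediately wet and coat with 10 µg/mL fibronectin, since bare PDMS resists both medium and cells. Include unactuated and magnetite-free controls.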